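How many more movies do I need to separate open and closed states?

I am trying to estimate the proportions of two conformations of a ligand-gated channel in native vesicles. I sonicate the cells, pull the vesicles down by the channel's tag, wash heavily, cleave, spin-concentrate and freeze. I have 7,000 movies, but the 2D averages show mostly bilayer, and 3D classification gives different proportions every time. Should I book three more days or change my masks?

Best answer: Everything in the ice above and below a channel is projected into its image, including material too small to recognise. Affinity-purified vesicles can therefore look clean yet align badly, probably owing to leftover proteins, protease and fragments. State proportions from poorly aligned particles are unreliable, so I would improve the sample before buying more time.

Make a fresh batch and add size-exclusion chromatography. Concentrate the cold eluate to 0.5 ml, spin out clumps (10,000g, 2 minutes), and run it in elution buffer on a Superose 6 Increase 10/300. Take the void peak at roughly 8.5–9 ml, concentrate to about 30 µl with a 100 kDa filter, and plunge without delay. People usually discard the void, but here it holds your vesicles, freed from whatever entered the pores. Your spin concentration alone kept every contaminant above the cutoff.

The gain can be large, although it has not been widely tested. Screen pre-column and post-column grids with vesicle concentration and ice thickness matched, and return to counting states once the 2D averages show clear channel features.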